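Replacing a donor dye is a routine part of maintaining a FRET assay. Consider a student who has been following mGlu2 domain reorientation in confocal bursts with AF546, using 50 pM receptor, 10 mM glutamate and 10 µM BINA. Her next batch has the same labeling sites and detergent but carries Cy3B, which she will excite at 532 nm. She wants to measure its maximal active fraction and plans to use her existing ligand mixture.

Her plan is sound. BINA's fluorescent background becomes a concern under 488 nm excitation, where an AF488 measurement calls for lowering it to 1 µM. This student is exciting Cy3B at 532 nm, where 10 µM BINA works well, so she should keep both ligand concentrations. She records her normal blanks, subtracts background rate multiplied by burst duration from each channel, and fits the active population. She then compares that population with the earlier batch, because raw efficiencies can shift when the dye changes.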